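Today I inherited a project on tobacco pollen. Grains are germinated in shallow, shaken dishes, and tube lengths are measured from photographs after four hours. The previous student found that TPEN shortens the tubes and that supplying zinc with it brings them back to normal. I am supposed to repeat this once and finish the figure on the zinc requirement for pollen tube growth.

Repeating those treatments will not tell me the metal. Pollen contains copper, and these dishes are well aerated, so TPEN could take even tightly bound Cu(I) and lock it up as Cu(II). Zinc would stop that by occupying the chelator. I would see recovery either way.

What I need is one side-by-side run of vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I). PSP-2 crosses membranes and is selective for Cu(I). I cannot assume that animal-cell doses carry over to pollen, so I will first titrate for viability, including the loaded complex, and check metal depletion in washed samples by ICP-MS.

Short tubes with PSP-2 and normal tubes with its copper complex would implicate copper, without ruling zinc out. If copper falls with PSP-2 but only TPEN shortens the tubes, I will pursue zinc by imaging, remembering that manganese and iron remain possible. If the loaded compound also inhibits growth, I must suspect something other than metal removal. The figure's title can wait until then.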